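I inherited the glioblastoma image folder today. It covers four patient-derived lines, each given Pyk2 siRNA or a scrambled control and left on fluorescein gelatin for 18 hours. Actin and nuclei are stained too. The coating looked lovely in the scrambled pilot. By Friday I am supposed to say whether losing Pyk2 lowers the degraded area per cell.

That pilot cannot vouch for the knockdowns. Pyk2 helps regulate adhesion, and cells lacking it may drag gelatin off the glass. My threshold would call those holes digestion, masking or even reversing a real drop.

I will first open raw gelatin and actin together for every condition. Working blind, I will trace crisp gaps beside bright folds, remove both from background and degradation measurements, and tally torn area separately. Only then will I threshold, counting nuclei in the retained regions. Appearance is not proof, so I will check whether doubtful gaps still form with metalloproteases blocked.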